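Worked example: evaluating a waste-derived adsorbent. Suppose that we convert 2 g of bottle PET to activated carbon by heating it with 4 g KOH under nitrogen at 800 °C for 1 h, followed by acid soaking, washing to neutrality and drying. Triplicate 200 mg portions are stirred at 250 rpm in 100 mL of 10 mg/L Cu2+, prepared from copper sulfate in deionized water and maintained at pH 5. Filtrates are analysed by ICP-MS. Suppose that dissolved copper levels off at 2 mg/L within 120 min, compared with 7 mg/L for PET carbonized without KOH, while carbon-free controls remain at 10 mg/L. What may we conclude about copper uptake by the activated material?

ICP-MS measures the copper that passes the filter, regardless of its chemical form, so any route out of the filtrate would register as uptake. If the carbon bound nothing, the alternatives would be loss to the vessel or filter, or precipitation. The carbon-free controls remain at 10 mg/L, excluding appreciable losses of those kinds under the test conditions. Residual KOH could precipitate copper only in the activated sample, which those controls would miss. However, the material has been acid soaked and washed, and the suspension is held at pH 5, where this concentration is well below hydroxide saturation. Precipitation is therefore an unlikely explanation for 80% removal.

Sulfate could also influence binding by pairing with copper. At about 0.16 mM, though, it complexes only a few percent of the metal, as a rough estimate, and those pairs dissociate readily. Both carbons also receive the same solution. A different simple salt would be unlikely to change the result appreciably.

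The loss can thus be attributed to sorption by the carbon. The activated material takes up (10 − 2) mg/L × 0.100 L ÷ 0.200 g = 4.0 mg/g, or 80% of the copper, reaching a plateau within 120 min. The unactivated material takes up 1.5 mg/g, or 30%, so KOH activation improves uptake about 2.7-fold under these conditions. The 4.0 mg/g is the loading at 2 mg/L residual copper and pH 5. Determining maximum capacity would require an isotherm, since this test supplies only 5 mg of copper per gram.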